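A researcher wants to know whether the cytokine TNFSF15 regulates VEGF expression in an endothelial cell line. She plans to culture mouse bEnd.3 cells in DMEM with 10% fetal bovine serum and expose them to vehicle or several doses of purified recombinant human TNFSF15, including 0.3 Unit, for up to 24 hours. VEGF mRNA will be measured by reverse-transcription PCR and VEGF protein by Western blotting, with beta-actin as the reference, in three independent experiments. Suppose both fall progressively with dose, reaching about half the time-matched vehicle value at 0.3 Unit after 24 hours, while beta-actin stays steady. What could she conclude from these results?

Let's put a treated well beside its vehicle well and ask what differs apart from TNFSF15. Both have the same cells, serum and time in culture, so serum factors, medium ageing and any baseline drift in VEGF should cancel. Using a human cytokine on mouse cells could weaken the response, but would not create one.

What might not cancel is the state of the cells. TNFSF15 can restrain endothelial growth and promote apoptosis, so we could have fewer cells after treatment. However, we are comparing VEGF with actin in equal amounts of material, so cell number largely drops out. To explain the result, general damage would have to halve both VEGF message and protein while sparing actin. Steady actin does not exclude some stress, but it makes wholesale deterioration an unlikely explanation.

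Next, the recombinant preparation might bring something the vehicle lacks, such as endotoxin, which would also increase with dose. We would need enough in a purified protein to halve VEGF, and inflammatory stimulation more often raises it. That is a weak alternative, which a neutralising antibody could settle if the batch were suspect.

Finally, VEGF is secreted, so a lysate blot could fall simply because treated cells release more. But increased secretion would not explain the matching fall in mRNA. Two different measurements moving together with dose point to reduced production.

So she could conclude that TNFSF15 lowers VEGF mRNA and protein in bEnd.3 cells in a dose-dependent way, to about half the control level at 0.3 Unit after 24 hours. We would leave open whether this reflects less transcription or faster mRNA decay, whether the effect is direct, and whether primary endothelium behaves in the same way.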